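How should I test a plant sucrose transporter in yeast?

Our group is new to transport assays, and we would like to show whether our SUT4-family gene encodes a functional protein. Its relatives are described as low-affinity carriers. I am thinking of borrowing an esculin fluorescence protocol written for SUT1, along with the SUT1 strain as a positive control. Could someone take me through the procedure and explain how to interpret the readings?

Best answer: Change the uptake solution before you borrow that protocol. The usual 1 mM esculin can leave a functional SUT4 indistinguishable from empty vector, whereas 8 mM can bring it clearly above. Poor affinity for esculin is the likely explanation. SUT1 works at both concentrations, so it cannot tell you that a negative is real.

This is known for potato StSUT4 in yeast, and experience differs from lab to lab. Treat 8 mM as the best starting bet, though it is not an established optimum, and check your protein once as follows.

1. Dissolve esculin completely at 8 mM in 25 mM phosphate or citrate buffer at pH 5, and dilute some to 1 mM in the same buffer. SUT4 takes up more at pH 5 than at the pH 3 used for SUT1. Avoid high calcium.
2. Lay out your strain, SUT1 and empty vector on one plate at both concentrations. Give each combination separate wells with no addition, 20 mM sucrose, 20 mM glucose and 20 mM sorbitol during uptake.
3. Resuspend the pelleted cells in 200 µL of the appropriate solution and shake for 60 minutes at 30 °C.
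4. Spin for five minutes at 1,300 × g and wash twice with 200 µL of phosphate buffer.
5. Resuspend, read at 367 nm excitation and 454 nm emission, and divide by OD600.
6. Compare each value with empty vector at the same esculin concentration. Expect sucrose to take away about half of the signal, and glucose or sorbitol about a tenth.

If even SUT1 fails, fix the assay. If only your protein stays flat, confirm that it reaches the plasma membrane and try radiolabelled sucrose, since some working sucrose transporters do not carry esculin.

For routine work, settle on the lowest concentration at which your strain beats background and responds to sucrose.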